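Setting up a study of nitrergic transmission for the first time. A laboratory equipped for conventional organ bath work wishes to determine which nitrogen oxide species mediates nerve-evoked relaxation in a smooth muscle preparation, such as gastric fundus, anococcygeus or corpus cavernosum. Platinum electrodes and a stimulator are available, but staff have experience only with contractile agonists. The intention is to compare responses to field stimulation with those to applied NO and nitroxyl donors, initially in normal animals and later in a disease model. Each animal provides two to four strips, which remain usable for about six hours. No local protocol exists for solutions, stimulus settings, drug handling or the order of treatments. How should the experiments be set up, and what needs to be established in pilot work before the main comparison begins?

Start with one tissue and establish a stable, purely nitrergic response before comparing scavengers. Rat anococcygeus is a good choice because it provides a matched pair with clear relaxations.

Mount strips between the electrodes at 5 to 10 mN in carbogenated Krebs at 37 °C and equilibrate for an hour. Include about 25 µM EDTA throughout, since without a chelator cysteine can fail to inhibit even a known nitroxyl donor in arteries, and your tissue may behave similarly. Add atropine (1 µM) and guanethidine (10 to 30 µM), topping up tone with phenylephrine if needed. Try 0.5 ms pulses at 0.5 to 10 Hz, in 10 second trains every two minutes.

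The pilot should settle four things:

- Find the lowest voltage giving maximal responses that tetrodotoxin (1 µM) abolishes.
- Confirm inhibition by L-NAME (100 µM) and ODQ (10 µM), given last on separate strips because they wash out poorly.
- Find DEA/NO and Angeli's salt doses matching half-maximal nerve responses, using fresh stocks in cold 10 mM NaOH.
- Show that hydroxocobalamin (100 µM) and fresh L-cysteine (3 mM) distinguish those donors, and that untreated responses remain repeatable.

Then test stimulation and both donors before and after one scavenger per strip, with randomised donor order and a parallel time control. Size the study from pilot variability, counting animals, and rematch doses and recheck both scavengers in the disease model.

Nerve responses often resist scavengers that block applied NO, so resistance alone does not establish nitroxyl as the transmitter. Inhibition by cysteine, whether a rightward shift or a lower maximum, supports nitroxyl without proving it.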